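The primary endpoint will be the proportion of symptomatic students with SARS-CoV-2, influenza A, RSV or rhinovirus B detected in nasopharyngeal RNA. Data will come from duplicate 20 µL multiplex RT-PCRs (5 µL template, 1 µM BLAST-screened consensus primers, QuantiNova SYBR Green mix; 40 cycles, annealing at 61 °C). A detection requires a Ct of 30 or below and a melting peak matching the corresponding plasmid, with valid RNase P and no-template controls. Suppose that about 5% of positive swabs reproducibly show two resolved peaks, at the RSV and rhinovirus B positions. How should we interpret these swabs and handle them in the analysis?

A swab collects bacterial, fungal and human nucleic acid along with virus, much of which survives extraction, and SYBR Green will report anything that amplifies. To explain these swabs, though, an off-target product would have to amplify efficiently from screened primers at 61 °C and reproducibly melt at one of your target positions. That is possible but unlikely, and primer dimers usually melt lower. A single amplicon can also melt in two stages, but its plasmid should then show the same pattern. By comparison, RSV and rhinovirus circulate together and rhinovirus RNA can linger for weeks, so finding both in 5% of positives is credible.

Some information does get lost at readout. Both products contribute to one fluorescence curve, so a Ct of 30 or below does not show that each virus would meet the cutoff alone. They also compete for reagents, making peak heights a poor guide to viral load. This could affect a borderline virus-specific call, but would rarely change whether the student is positive for at least one virus.

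I would interpret these swabs as RSV and rhinovirus B co-detections and keep them in the analysis. Count each student once in the primary endpoint and once under each virus, and report the co-detections separately, noting that the virus-specific proportions will sum to more than the overall proportion. Singleplex reactions would supply individual Cts if you need them. Use the term co-detection, since RNA alone cannot tell you which virus caused the symptoms.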